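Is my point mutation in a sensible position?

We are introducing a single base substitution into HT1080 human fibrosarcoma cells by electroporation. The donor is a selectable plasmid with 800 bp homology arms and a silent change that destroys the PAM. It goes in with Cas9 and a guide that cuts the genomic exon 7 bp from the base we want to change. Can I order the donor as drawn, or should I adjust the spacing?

Best answer: Order it as drawn. Close spacing becomes a concern when a donor is cut within its homology and the chromosome stays intact. In that arrangement, nearby edits are often lost and cutting before electroporation can reduce integration, so you would consider opening the donor inside the cell, about 1 kb from the edit. Your guide cuts the chromosome, however. Repair then copies donor sequence most reliably near the break, which makes 7 bp a good distance. Electroporate and select as usual, then check both junctions and sequence the substitution.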